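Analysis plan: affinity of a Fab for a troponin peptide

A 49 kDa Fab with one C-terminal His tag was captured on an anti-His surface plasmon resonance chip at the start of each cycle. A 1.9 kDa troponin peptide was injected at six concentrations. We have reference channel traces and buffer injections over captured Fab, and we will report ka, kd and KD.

Only one tag anchors this Fab, and peptide binding can apparently dislodge it. Buffer cycles lack peptide and miss that loss, although shedding 1% of the Fab erases roughly a quarter of the maximum signal.

If subtracted curves increasingly sag or undershoot baseline with concentration, and reference binding is excluded, we will replace global 1:1 fitting with separate fits. Association, cut before the downturn, will follow R = Req × (1 − exp(−kobs × t)), with ka the slope of kobs against concentration. Dissociation will follow R = A × exp(−kd × t) + offset, allowing negative offsets. We will report KD = kd/ka, acknowledging possible residual bias.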